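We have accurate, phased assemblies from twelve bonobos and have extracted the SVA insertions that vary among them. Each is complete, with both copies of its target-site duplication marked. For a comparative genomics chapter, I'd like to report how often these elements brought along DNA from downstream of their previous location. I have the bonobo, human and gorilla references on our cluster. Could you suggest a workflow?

Plan separate routes for short and long segments. Human SVA 3′ transductions can be about 9 bp, often just the parent's target-site duplication (TSD), so a conventional 30 bp cutoff would probably lose bonobo events too.

1. Align each insertion to its subfamily consensus. Save everything between the element and its downstream TSD except poly(A) and isolated tail substitutions. Leave repeats unmasked.
2. For short segments, choose candidate bonobo parents by subfamily and shared variants, including your own insertions. Align with flanks attached. Accept extra bases that match immediately after a parent's tail, starting with that parent's TSD. Otherwise, record them as unresolved.
3. Map longer segments without demanding uniqueness. Hits followed by poly(A), or sharing a TSD pair with an SVA, are probably sibling copies. The origin lacks those marks and should usually exist in human or gorilla.
4. Check that insertions sharing a segment agree on its origin.

False-positive rates are unmeasured, so try your short segments against unrelated SVA flanks to see which lengths you can trust. Give the frequency with and without them.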